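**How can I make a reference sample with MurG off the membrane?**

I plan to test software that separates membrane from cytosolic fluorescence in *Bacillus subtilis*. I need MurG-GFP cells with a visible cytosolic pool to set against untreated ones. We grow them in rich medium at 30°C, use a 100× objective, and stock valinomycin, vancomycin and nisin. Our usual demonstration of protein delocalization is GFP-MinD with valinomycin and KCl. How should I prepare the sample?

**Best answer**

Be careful about carrying a release treatment from one protein to another. Removing the membrane potential can free a protein that needs it for binding. One that simply follows a lipid domain may stay attached and go wherever the domain goes.

MinD needs the potential, whereas MurG apparently does not. Valinomycin clusters the fluid domains that MurG occupies, probably through MreB. Your supposed cytosolic reference would still be membrane-bound, and you could end up blaming software that had measured it correctly.

Try nisin, which does displace MurG into the cytosol, probably by severely disrupting the membrane. Titrate it to cut growth by 50–70% without lysis, add it near OD600 0.3, and image at 10 and 30 minutes, rejecting cells that have lost phase density. Don't select the sample by its large foci, since all three drugs produce them. Look between the foci: valinomycin leaves small membrane spots, vancomycin abolishes them, and nisin gives the interior glow you want. Label that reference as partly cytosolic, because large foci remain.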